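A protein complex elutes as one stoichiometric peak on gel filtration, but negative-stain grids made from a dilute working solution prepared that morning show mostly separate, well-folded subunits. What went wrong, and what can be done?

Most likely the complex dissociated when you diluted it. Gel filtration usually runs at micromolar concentrations, whereas negative stain needs roughly 10 to 50 nM, which may be below the dissociation constant. A working solution left for hours has plenty of time to come apart, and well-folded subunits fit that explanation better than denaturation does.

Take a fresh peak fraction, keep it concentrated, and dilute it into the gel filtration buffer seconds before applying it to a glow-discharged grid. Also try five to ten times more protein with only a few seconds of adsorption. To identify the cause, compare grids made immediately after dilution and two hours later. If only the first shows intact particles, you have both the diagnosis and the fix. Mass photometry is an even quicker check, since it works at about the same concentration.

If the complex survives dilution in solution, suspect grid preparation. Water washes remove salt and cofactors, uranyl stains are at about pH 4, and the carbon itself can pull weak assemblies apart. Skip the washes or use buffer, keep any required nucleotide or metal present, and try a near-neutral stain such as methylamine tungstate, accepting somewhat lower contrast. Less likely, similarly sized subunits may simply have coeluted, which you can check by SEC-MALS or by running them separately.

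If speed is not enough, crosslink before diluting. Start with about 1 µM complex and 0.05 to 0.1% glutaraldehyde for 10 minutes on ice in an amine-free buffer such as HEPES, then quench with 50 to 100 mM Tris. Choose the mildest treatment that gives the expected species on SDS-PAGE, and repeat the gel filtration to remove aggregates.

For a very fragile complex, fall back on GraFix, typically using a 10 to 30% glycerol gradient with 0 to 0.15% glutaraldehyde. Remove the glycerol before staining, and compare with any intact unfixed particles, because crosslinking can favor one conformation.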